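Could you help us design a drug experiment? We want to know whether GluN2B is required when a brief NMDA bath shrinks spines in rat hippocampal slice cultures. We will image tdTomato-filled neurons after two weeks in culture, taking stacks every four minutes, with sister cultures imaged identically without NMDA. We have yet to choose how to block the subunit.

Most people would fret about bleaching, but your sister cultures will account for that. I would think harder about the word "block", because your target has several functions and will remain in the cell. A protein deprived of one function may carry on with another, so its behaviour is a poor guide to its absence. Geneticists meet this when a mutant gene regulator can no longer activate its targets but still represses them, lowering expression in a way that a true knockout does not.

For GluN2B, the surviving function can be signalling through its tail when agonist binds. In acute slices from young mice, this shrinks spines even when the allosteric inhibitor Ro 25-6981 has halved the current. I suspect your cultures would do likewise, making a necessary subunit appear irrelevant, though that needs checking.

Aim at agonist binding by using the competitive glutamate-site antagonist conantokin-G. Start with 2 µM, added 40 minutes before recording and maintained to the end, and compare with vehicle 50–60 minutes after NMDA. Include D-APV, which should prevent shrinkage, and the pore blocker MK-801, which should spare it. If MK-801 prevents it, your cultures probably need ion flow, and Ro 25-6981 may be informative after all. If shrinkage survives conantokin-G, confirm that the peptide inhibits isolated NMDA receptor responses before drawing any conclusion.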